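Dear student,

Picture an infected plant whose leaves are curled but still green. Its added resistance gene has cut the viral load and prevented most yellowing, yet an overall disease score rates it poorly because the curling persists. Merge things that respond differently, and a large improvement in one can all but vanish.

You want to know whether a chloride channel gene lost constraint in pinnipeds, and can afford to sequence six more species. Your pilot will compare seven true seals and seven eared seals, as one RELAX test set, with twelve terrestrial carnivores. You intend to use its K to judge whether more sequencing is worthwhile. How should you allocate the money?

Your budget rests on an overall score too. K summarises selection intensity across two families, and continued constraint in either could obscure relaxation in the other, just as curling obscures the greener leaves. You might cancel the sequencing exactly where it would be useful.

In RELAX the error can go further than understatement: one family can push the pooled K significantly above 1 while the other is significantly relaxed. Before spending anything, test each family separately, internal branches and all. Name the terrestrial reference explicitly, leave the other family unlabelled, and correct for multiple tests. Compare the estimates as well as the p-values. If one family has K below 1 but falls short of significance, regard it as unresolved and add species there, whatever the pooled pilot says.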